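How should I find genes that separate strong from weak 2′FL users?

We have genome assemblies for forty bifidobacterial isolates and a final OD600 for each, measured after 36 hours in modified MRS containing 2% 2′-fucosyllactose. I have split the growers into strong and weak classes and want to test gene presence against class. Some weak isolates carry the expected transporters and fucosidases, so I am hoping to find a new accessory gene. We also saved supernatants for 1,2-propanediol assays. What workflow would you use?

All your class labels come from one concentration, 2%. Biomass on 2′FL can climb to a peak and then drop as more is supplied, leaving the 2% reading short by nearly half. Some of your weak isolates could therefore be strong growers at lower concentrations, and your association would partly track their response to concentrated substrate. Settle the phenotype first.

1. Grow a known utilizer and several isolates, including weak ones with the expected genes, on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% 2′FL. Use equal inocula and the same medium strength throughout, with no-sugar and lactose controls.
2. Collect full curves from three biological replicates for about 72 hours. At intermediate concentrations, a 36-hour reading might land between two growth phases.
3. Plot blank-subtracted final OD against concentration. Rescreen all forty near the peak and at a second level, because their optima may differ. A sensible first guess is 0.6–0.8%, but follow your plot.
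4. Give any isolate that still looks weak or moderate the whole series. Compute its shortfall as 1 − (OD at the screening concentration / peak OD), and reproduce the peak in an independent run.
5. Tabulate each OD with its concentration, the peak and any switch of class.
6. Test gene presence against the revised classes, accounting for relatedness and multiple testing.

The supernatants offer no shortcut, because 1,2-propanediol can stay almost constant while biomass changes substantially. Nor should you double the old ODs. The evidence for the decline covers just one strain, supplier and medium, so its size in your collection is unknown.

Its cause is also unsettled, with pH, osmotic effects and impurities all possible. If you see it, measure initial and final pH and residual sugar, run a matching lactose series, and test a second source of 2′FL before offering an explanation.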